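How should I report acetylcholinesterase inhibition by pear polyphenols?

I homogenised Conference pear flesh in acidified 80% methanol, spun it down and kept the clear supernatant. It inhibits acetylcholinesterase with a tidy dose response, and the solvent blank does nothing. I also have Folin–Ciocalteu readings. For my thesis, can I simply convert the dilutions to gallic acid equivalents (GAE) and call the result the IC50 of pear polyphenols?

You can call it the IC50 of the whole extract. To credit polyphenols, you first need to rule out protein. Apple flesh extracted this way retains a stable thaumatin-like protein even when the supernatant is clear, and that protein fraction inhibits both acetylcholinesterase and monoamine oxidase A. A solvent blank cannot reveal this. The evidence is in vitro and from a single apple cultivar, so test your pears as follows.

1. Load extract equivalent to 20–35 mg of flesh on a reducing 15% SDS-PAGE gel, with sample buffer as the control, and stain with Coomassie. The apple protein runs near 33 kDa despite a predicted mass of about 26 kDa. Pear may differ, and naming any band requires mass spectrometry.
2. Measure protein by Bradford to go with your Folin values. Polyphenols interfere, so compare the answer with band intensity.
3. If protein is present, load 1 mL on a 120 mL Superdex 75 column in 20 mM Tris-HCl, pH 7.8, with 100 mM NaCl. Run at 1 mL/min and follow 280 nm. A protein like apple's should appear near 0.6 column volumes.
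4. Keep collecting, because phenolics cling to the resin. Look around 0.9 and 1.3 volumes, then inject 1 mL of 1 M NaOH for the last pool. Neutralise it immediately to limit degradation.
5. Check on another gel that the phenolic pools have lost the band, and repeat the Folin assay.
6. Test the crude extract, protein fraction and phenolic pools against matched buffer blanks. Use protein units for the protein and GAE for the phenolics.

The protein's approximate share is crude IC50 × (moles of protein per mole of GAE) ÷ protein IC50, with both IC50 values in µM. That assumes additivity, so base your thesis on the measured effect of removing protein. Mention too that an active protein fraction could carry bound polyphenols.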